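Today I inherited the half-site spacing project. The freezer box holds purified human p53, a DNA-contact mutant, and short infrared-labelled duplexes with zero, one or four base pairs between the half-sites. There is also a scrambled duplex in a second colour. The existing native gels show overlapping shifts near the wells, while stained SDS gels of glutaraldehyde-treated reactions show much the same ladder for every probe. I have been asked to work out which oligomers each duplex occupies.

Those similar ladders settle nothing, since p53 can oligomerize by itself, and I won't reliably see an extra 12 kDa or so on such large bands. I need to follow the DNA. My instinct says SDS would release it, given how poorly glutaraldehyde reacts with duplexes, but gently fixed p53 holds on to short probes in a cold gel. I can therefore look for dye on the ladder itself.

First I'll check fresh glutaraldehyde over 0.01–0.5%. I expect to settle on 0.025%, enough to capture tetramers without distorting their migration.

Each 50 µl reaction will get 2.5 µg protein and no more than 250 ng total DNA. I'll test each duplex separately, then each site against the scrambled competitor. I also need protein alone and the mutant with probe, which ought to give undyed oligomers.

Binding takes 15 minutes at 25°C, followed by 20 minutes of fixation. Then I'll add SDS buffer and stay away from the heat block, as I haven't tested whether retention survives it. The 4–12% MOPS gel runs at 4°C and 150 V until the 50 kDa marker is three-quarters down, so I should allow 3.5 hours. Losing free probe off the bottom is fine.

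I must scan both colours first, and only then stain and overlay. I'll look near 260 kDa and every 200–250 kDa above that, comparing dye with stain for relative loading.

Even scrambled DNA can light up the single tetramer, so I'll calculate R = double-tetramer dye / single-tetramer dye. I anticipate roughly 0.6 without a spacer, 0.4 with one base pair, and a quarter or less for the four-base-pair and scrambled probes.

I won't report affinities, because I don't know what fraction stays bound, nor can I say whether it is bonded or trapped. I'll cross-check on native gels and request electron microscopy if the arrangement matters.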